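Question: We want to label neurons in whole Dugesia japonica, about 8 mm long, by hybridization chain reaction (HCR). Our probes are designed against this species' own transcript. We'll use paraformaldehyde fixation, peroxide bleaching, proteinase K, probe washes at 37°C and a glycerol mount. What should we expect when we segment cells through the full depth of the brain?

Best answer: People often worry about sequence mismatches when changing species, but your probes are made for Dugesia. I'd look at how much material the reagents must cross. When a treatment works inward from a surface, bulky or compact samples can be left incompletely treated, and their contents are underreported. Cellulose analysts meet this with coarse, clumped powders, which yield too little glucose after the customary hour in acid, probably because the acid soaks in slowly.

Your worm corresponds to the clump, and your labeling reagents to the acid. I suspect that you'll get faint cells, some of which the software will miss, making the brain seem to hold fewer neurons than it does.

In 2–4 mm Schmidtea, proteinase K improves penetration but hardly raises brightness. DEEP-Clear S1, given for 30 minutes at 37°C after bleaching, markedly improves both, and digestion adds nothing further. Its mechanism is unproven, and the evidence doesn't cover your species or size. So start with S1, alongside digested and untreated animals, and plot cell intensity against depth at fixed settings. If the benefit carries over, S1 should give the brightest deep cells.

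Also try probe washes at room temperature, which roughly triple the signal in Schmidtea, with a biological negative to check specificity. Stay with glycerol, as Scale S4 wipes out HCR fluorescence.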